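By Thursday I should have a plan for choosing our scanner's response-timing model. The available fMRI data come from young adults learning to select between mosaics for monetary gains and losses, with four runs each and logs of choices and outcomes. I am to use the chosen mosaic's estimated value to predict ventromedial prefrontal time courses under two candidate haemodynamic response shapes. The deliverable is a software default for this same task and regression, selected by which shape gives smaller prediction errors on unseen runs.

I should start by asking what my result will be used to claim. If it were that ventromedial prefrontal cortex represents value, these logs would be insufficient. In young adults who rate confidence while learning from monetary gains and losses, confidence rises with chosen value and predicts the region's activity during option viewing better. That claim would need ratings, with both variables z-scored and entered together without orthogonalisation.

My deliverable, though, is a setting chosen by prediction error for this same task and regression. Whether the activity reflects value, confidence or both, the shape that predicts unseen runs better is the one we want. Chosen value is a legitimate predictor for that job, and the logs contain everything I need.

First, I'll define one anatomical mask and extract each participant's average time course, using identical preprocessing for both candidates.

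Second, I'll hold out one run and fit the learning model to choices from the other three. With those parameters fixed, I'll generate the chosen value for every trial from the recorded choices and outcomes.

Third, I'll build an option-viewing regressor modulated by chosen value, along with the usual response and outcome regressors. I'll convolve these with each candidate response shape and treat motion and drift identically in both versions.

Fourth, I'll estimate the regression weights on the three training runs, predict the held-out time course, and calculate the mean squared error. I'll rotate through all four runs and average the errors, giving one score per participant for each shape.

Finally, I'll compare those paired scores across participants. My write-up will state how well each version predicts activity, which is exactly what I will have measured. I'll go ahead with the existing data and set the shape with the lower error as our default.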